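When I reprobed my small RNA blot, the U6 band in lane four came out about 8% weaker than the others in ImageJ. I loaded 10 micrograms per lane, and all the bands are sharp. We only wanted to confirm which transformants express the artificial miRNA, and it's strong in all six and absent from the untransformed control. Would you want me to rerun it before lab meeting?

No, I wouldn't rerun it. An 8% difference in U6 is well within the normal variation from pipetting, transfer and drawing the background box in ImageJ. You asked which transformants express the artificial miRNA, and a strong signal in all six with nothing in the untransformed control answers that. The sharp bands also tell you that the RNA was in good condition.

For lab meeting, show the miRNA panel with U6 directly underneath, label the lines and the control, and note that you loaded 10 micrograms per lane and reprobed the same membrane. Include the size marker if you ran one. You can simply say that all six lines express the miRNA and that loading was comparable. If anyone asks about lane four, a difference that small can't turn a negative into a positive.

Another blot would only be useful if you later wanted to rank the lines by expression. For that, I'd use three independent RNA preparations per line, preferably from homozygous plants, and normalise to U6 on unsaturated exposures. Keep the membrane and the leftover RNA, with the RNA at minus 80 degrees, and save the original scan for the eventual figure.

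Your time is better spent choosing which lines to take forward. Collect seed from each transformant separately and, assuming these are primary transformants, sow about 100 seeds per line on selection. Look for roughly three resistant seedlings to each sensitive one, which suggests a single insertion locus. Then check that the target is knocked down, using RT-qPCR with primers spanning the cleavage site, or the phenotype if there is a visible one. I'd keep two or three independent lines, since transgenes sometimes go silent in later generations.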